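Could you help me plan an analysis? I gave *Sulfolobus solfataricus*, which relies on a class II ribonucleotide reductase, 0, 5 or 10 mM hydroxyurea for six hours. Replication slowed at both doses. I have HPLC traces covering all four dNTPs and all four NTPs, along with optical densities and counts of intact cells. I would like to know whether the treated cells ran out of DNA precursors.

Pools reflect consumption as well as production. Hydroxyurea probably spares your reductase, so expect dATP, dGTP and dTTP to double or triple relative to NTPs, while dCTP may halve. Increases in most dNTPs argue against general starvation.

Avoid dividing by optical density, which includes dead, emptied cells. First compare summed NTPs per intact cell across doses. If they hold steady, divide each treated dNTP/ΣNTP ratio by its untreated value. Otherwise, compare dNTPs per intact cell, since rising NTPs also imitate shortage. Findings differ among laboratories, so confirm the pattern at an earlier harvest.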